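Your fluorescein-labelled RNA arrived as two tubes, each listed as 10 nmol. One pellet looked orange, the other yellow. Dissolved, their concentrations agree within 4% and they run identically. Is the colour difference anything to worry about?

No, that is nothing to worry about. Dried fluorescein-labelled RNA can look anywhere from yellow to orange, depending on how compactly the pellet dried and on traces of moisture, salt and residual buffer. A dense pellet tends to look orange and a thin film yellow, and the dye's colour also depends on pH.

Your measurements in solution are the ones that count. A 4% difference is within normal pipetting and measurement variation, and identical migration gives no sign of degradation or a different product. You can use the tubes interchangeably or pool them.

For your experiments, a few habits will keep the signal consistent:

1. Keep the stock in RNase-free buffer at about pH 7 to 7.5, and hold the assay pH constant, because fluorescein dims noticeably below pH 7.
2. Store small aliquots in low-binding tubes, protected from light, at −20 °C, or at −80 °C for the long term.
3. If your work depends on exact brightness, dilute both equally in the same pH 8 buffer and compare their absorbance ratios at 495 and 260 nm. Matching ratios confirm equal labelling, though this check is optional for routine use.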